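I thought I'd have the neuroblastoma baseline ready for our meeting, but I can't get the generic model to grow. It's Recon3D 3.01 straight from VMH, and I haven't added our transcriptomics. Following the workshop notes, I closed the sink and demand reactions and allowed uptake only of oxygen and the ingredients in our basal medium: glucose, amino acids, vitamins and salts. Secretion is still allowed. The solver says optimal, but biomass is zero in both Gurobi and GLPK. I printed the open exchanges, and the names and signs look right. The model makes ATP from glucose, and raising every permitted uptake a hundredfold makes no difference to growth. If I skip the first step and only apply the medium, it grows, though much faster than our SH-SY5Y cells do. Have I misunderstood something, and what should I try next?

Your approach is sound. Most likely it's a gap in Recon3D 3.01: biomass phospholipids need generic acyl groups (Rtotal, Rtotal2 and Rtotal3) with no synthesis route, so higher uptakes don't help. A default triglyceride sink hides this, and open sinks inflate growth by providing free nutrients.

1. Maximise a temporary demand for each biomass substrate separately. Expect blocked phospholipids, rescued by the triglyceride sink.
2. With sinks closed, add a reversible cytosolic reaction converting one each of stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA (assumed proportions) into 4 Rtotal-CoA. Make that interconvertible with Rtotal2-CoA and Rtotal3-CoA.
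3. Check each donor can be made, or the pool stays blocked. Human cells can't make linoleate, so omit that isomer unless supplied, keeping CoA balanced. If you use serum, start linoleate, alpha-linolenate and other lipid lower bounds around -0.01 mmol/gDW/h.
4. Confirm growth, and no ATP or carbon production with all uptake closed.
5. If growth stays zero, check choline, inositol and cystine use, and restore sink and demand upper bounds to 1000 in case you blocked an outlet. Then reopen the sinks and close them one by one, keeping only those needed.

For the meeting, tightly capping and disclosing those few sinks is a defensible fallback. Undo the hundredfold increase, then compare growth with ln(2) divided by your doubling time, which is 0.014 per hour for 48 hours.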